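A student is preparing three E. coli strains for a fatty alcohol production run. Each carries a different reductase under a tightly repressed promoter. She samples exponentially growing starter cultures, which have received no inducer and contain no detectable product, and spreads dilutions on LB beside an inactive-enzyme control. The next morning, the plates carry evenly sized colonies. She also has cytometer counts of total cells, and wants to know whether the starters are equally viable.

**Question 1. Under what circumstances would next-morning counts give an unfair comparison of production strains, and do those circumstances apply here?**

They can be unfair when the cells have been stressed by making their product. Such cells may keep forming new colonies for about five days, with different delays in similar strains. A slow strain with many survivors can then look worse than a quick strain with few, so plates must be recounted until each strain levels off. These starters, however, were sampled in exponential growth without inducer, and they have made no detectable product. The cause of the delay is absent, so the ordinary overnight count is appropriate. The even colony sizes fit that reading.

**Question 2. How should she get from her plates to an answer?**

She should count today, choosing plates with roughly 30–300 colonies. For each, she calculates CFU/mL = colonies / (mL plated × dilution), with the dilution expressed as a fraction. If she spread 0.1 mL of a millionfold dilution, for example, she multiplies the count by ten million. She then divides CFU/mL by the cytometer's total cells/mL to obtain the culturable fraction. The control should come close to one CFU per cell, and a large shortfall would send her back to check her dilutions and cytometry. Finally, she averages independent cultures of each strain and judges any differences against the variation among those cultures. She has no reason to postpone the run for extra incubation.

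**Question 3. Which later samples would need a different schedule?**

Samples taken after induction would, because fatty alcohol production may injure the cells. For those, she should mark the overnight colonies, hold the plates at room temperature without letting them dry, and recount daily. She should allow at least five days and finish after two consecutive days without new colonies. Her starter results stand as they are.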